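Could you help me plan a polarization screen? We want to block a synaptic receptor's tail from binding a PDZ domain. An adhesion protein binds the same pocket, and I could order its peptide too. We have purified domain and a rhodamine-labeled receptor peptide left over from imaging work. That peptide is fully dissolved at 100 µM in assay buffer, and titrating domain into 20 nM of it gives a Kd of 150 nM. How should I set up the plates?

Use the labeled receptor peptide you already have. Borrowing another partner as the tracer helps when your own peptide binds weakly or becomes insoluble with a dye attached. Yours dissolves well and binds tightly with the rhodamine on it, so you have no need to order the adhesion peptide.

Aim for half the tracer bound. Total protein is Kd × f/(1 − f) + f × L, where f is the bound fraction and L is total tracer. Your values give 150 + 10 = 160 nM domain. Repeat the titration in your screening plates at the final DMSO concentration, and adjust if necessary.

Next, titrate unlabeled receptor peptide to about 3 µM, twenty times its expected inhibition constant. You should see a sigmoidal fall toward free-tracer polarization. Include that competitor on every plate, alongside tracer-only wells and wells containing tracer, domain and DMSO.

Run concentration series on your hits and fit the full competitive equilibrium, since IC50 overstates the inhibition constant. Then confirm by pull-down that they block the receptor itself.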